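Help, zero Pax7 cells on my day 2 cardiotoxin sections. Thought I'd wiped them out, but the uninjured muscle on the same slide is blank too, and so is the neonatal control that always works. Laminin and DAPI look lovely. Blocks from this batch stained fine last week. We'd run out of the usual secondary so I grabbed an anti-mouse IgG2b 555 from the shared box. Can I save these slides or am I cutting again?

You can very probably save them. The usual DSHB Pax7 antibody is mouse IgG1, which an IgG2b-specific secondary won't recognise. Check your primary's isotype, then try this on one slide:

1. Soak the coverslip off in PBS without sliding it, and wash three times.
2. Reblock for 30 minutes and add anti-mouse IgG1 555 at about 1:500 for an hour, since the primary should still be bound. Avoid general anti-mouse IgG, which lights up endogenous IgG in injured muscle.
3. Wash, remount and check the neonatal control first.

If it's faint, reapply Pax7 overnight at 4°C and repeat the secondary. Recut only if the control stays blank with fresh primary. Meanwhile, keep the other slides dark at 4°C.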